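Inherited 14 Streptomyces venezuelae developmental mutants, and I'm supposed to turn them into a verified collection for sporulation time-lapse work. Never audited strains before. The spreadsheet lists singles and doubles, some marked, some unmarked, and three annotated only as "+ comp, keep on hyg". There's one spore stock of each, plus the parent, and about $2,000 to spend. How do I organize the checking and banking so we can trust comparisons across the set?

I'd sequence all 15 and bank from the sequenced material. At roughly $100 each, that leaves $500 for consumables and repeats.

1. Record each genotype, marker, parent and construct. Ask the previous lab about "+ comp", probably an integrated complementing vector.
2. Streak a scraping of each original on MYM with trace elements at 30 °C, keeping those three on hygromycin. Note mixed morphologies.
3. Expand one representative colony for DNA plus master and working stocks in 20% glycerol at −80 °C. Freeze mycelium from nonsporulators.
4. Compare genomes with your parent, checking deletions, inserts, secondary mutations and chromosome end loss. Rebuild or complement doubtful strains.
5. Image from working aliquots, including the parent every session.

The complemented strains need matched empty-vector controls and cannot stand in for plain mutants. They may live without the vector, even if construction required it. If it replicates freely, try curing by drug-free passage after banking, then resequence a sensitive clone. Integrated vectors rarely cure this way.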